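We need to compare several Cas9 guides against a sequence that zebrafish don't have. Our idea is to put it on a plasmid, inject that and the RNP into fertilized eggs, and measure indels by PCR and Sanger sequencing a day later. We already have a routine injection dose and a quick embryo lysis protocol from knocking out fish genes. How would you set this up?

Replace the quick lysis with nuclear isolation. Injected plasmid seems to stay largely unedited in the cytoplasm, so total DNA can hide indels from good guides. Inject plasmid and RNP separately, using about twice your genomic RNP dose. At 24 hours, homogenize the embryos cold, pellet the nuclei, and spin them twice through 1 M sucrose (5,000 × g, 8 minutes, 4°C). Extract and amplify from that pellet. Evidence is limited, so clone a fish target with a proven guide and confirm that plasmid and genome both show editing in the same nuclei.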